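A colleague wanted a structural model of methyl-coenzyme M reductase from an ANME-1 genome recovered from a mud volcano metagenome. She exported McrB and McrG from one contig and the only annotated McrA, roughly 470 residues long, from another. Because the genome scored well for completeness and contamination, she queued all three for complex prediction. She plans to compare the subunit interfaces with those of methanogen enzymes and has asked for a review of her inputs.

The alpha subunit needs checking before this job runs. It is about 100 residues short and may come from a second, truncated gene found in some ANME-1. Assembly can break inside the similar, full-length copy beside mcrBG, and gene callers can skip what remains. Modeling the short protein could then suggest lost contacts that the operon's enzyme retains. Good genome quality scores do not exclude this.

1. Measure how far each mcr gene lies from its contig ends. If DNA extends beyond both sides of the short mcrA, a boundary did not shorten it.
2. Examine its neighbors for flanking XerC/XerD-type tyrosine integrases, sometimes accompanied by COG4090 genes.
3. Most importantly, take the raw DNA from mcrG to the end of that contig and search it in six frames against full-length ANME-1 McrA. Align very short remnants as nucleotides. The exported protein file cannot reveal an uncalled fragment.
4. Place any fragment and the short gene on a full-length reference. Pieces of one gene should complement each other, apart from assembler overlap. Sequences occupying the same positions with different neighbors indicate separate loci.
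5. Inspect reads spanning each junction and the assembly graph. Similar coverage and ANME-1 affiliation for both contigs argue against misbinning.

An integrase-flanked short gene plus a fragment supports a probable mcrBGA operon interrupted by assembly and a separate truncated mcrA. In that case, she should recover the operon copy with long reads or a sequenced PCR product and model it. Joining the two existing sequences could create a chimera. If the short gene instead runs off its contig and complements the fragment, one split gene remains plausible. With too little DNA after mcrG, the question stays open.

The duplication has been described only in metagenome-assembled genomes, and the short protein's function is unknown, so any model containing it should be labeled exploratory.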